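Seeing few connections in clean recordings from pairs of rat hippocampal neurons, you might decide that the circuit is sparse. Yet imaging voltage without pipettes can find several times more. The approaching pipettes possibly spill ATP and GTP, quieting the synapses before anyone starts listening.

Now take endothelial cells releasing a clotting protein. An antibody added to label that protein traps it at the exit. With an actin drug also present, granules fuse with one another far more often, although either agent alone does little. So a measuring tool can change a baseline, and it can also change a response.

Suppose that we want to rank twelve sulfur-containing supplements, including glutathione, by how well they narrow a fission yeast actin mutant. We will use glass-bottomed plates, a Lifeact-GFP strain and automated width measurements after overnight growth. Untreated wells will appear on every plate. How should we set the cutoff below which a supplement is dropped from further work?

Notice that the cutoff will be calibrated on cells whose working machinery is already occupied by a probe. If that probe moves the starting point or interacts with a treatment, having it in every well does not guarantee that its effect cancels out.

Lifeact is our pipette, because it may alter the control, and our antibody, because it may alter the response. Neither analogy gives the direction. That comes from yeast, where, on limited evidence, Lifeact can partly restore mutant shape. Useful supplements could then score near zero and be discarded.

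So set no cutoff until you have compared morphology with and without the reporter. Cross wild type and mutant, tagged and untagged, with glutathione and plain medium. Stain with calcofluor and measure septal width. Include a mutant lacking a glutathione-degrading dipeptidase, with its own untreated control, because slowing breakdown can uncover rescue and help separate intact action from feeding. If the tag shifts baseline or rescue, screen untagged cells and set the cutoff from their variation between replicates.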